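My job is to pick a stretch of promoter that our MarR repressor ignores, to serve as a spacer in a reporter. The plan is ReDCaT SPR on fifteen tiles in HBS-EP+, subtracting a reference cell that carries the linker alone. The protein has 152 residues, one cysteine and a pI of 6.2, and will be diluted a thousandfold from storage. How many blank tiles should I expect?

Sticking to the chip is the obvious worry, but the reference subtraction should account for that. What it leaves in is any change in the size of the thing binding the DNA. When particles couple together, a sensor that weighs them can turn slight, indiscriminate contacts into big responses.

Our dimers each carry two cysteines, and this buffer does nothing to keep them reduced. One per monomer can be enough for a MarR repressor to light up every tile, probably as disulfide-linked multimers. So I may see no blanks at all, and reject perfectly good spacers.

I'll run the very first screen with fresh 1 mM DTT in both the running buffer and the dilutions, since any reductant from storage will be negligible. I'll go up to 1,000 nM so that weak sites don't pass as blanks. Most tiles should then resemble an unrelated probe. If they all stay high, I'll repeat with pre-reduced protein before touching concentration, salt or competitor.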